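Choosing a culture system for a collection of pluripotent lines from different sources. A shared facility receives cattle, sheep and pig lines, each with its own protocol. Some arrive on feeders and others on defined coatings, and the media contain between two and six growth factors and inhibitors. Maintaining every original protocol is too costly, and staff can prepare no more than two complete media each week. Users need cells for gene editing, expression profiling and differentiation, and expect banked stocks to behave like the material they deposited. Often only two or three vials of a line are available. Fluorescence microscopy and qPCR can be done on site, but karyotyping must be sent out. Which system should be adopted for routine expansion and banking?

I'd adopt AFX medium, which has supported lines from all three species: N2B27 with 20 ng/mL Activin A, 12.5 ng/mL FGF2 and 2 µM XAV939, on laminin plus fibronectin. Reserve your second medium for exceptions, scheduled in rotation, since naive, expanded-potential or transgene-dependent lines may change state or fail in AFX.

1. Thaw one vial into its original conditions, ideally using depositor-supplied medium, and bank five to ten vials first.
2. Compare original conditions with AFX for five passages, retaining feeders for lines that struggle.
3. Accept conversion when growth, OCT4 and SOX2 staining, qPCR and three-germ-layer differentiation are comparable.
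4. Test for mycoplasma on arrival, and send out karyotypes at master banking.

Even successful conversion can shift expression, so offer original-condition stocks for ongoing profiling studies.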